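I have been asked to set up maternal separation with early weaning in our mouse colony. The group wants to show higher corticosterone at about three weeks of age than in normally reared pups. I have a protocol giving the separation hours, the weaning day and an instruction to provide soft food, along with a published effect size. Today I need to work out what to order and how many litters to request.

Corticosterone in early-weaned pups depends on what they eat, sometimes to the point of deciding whether there is any rise. On moistened complete chow, I should expect roughly normal weights and hormone levels. On low-protein, vitamin-free recovery gel alone, I should expect small pups and higher levels, perhaps partly from malnutrition.

So I must find out which food produced that published effect. If it was gel, even a cautious fraction of the effect is unjustified for chow, where the answer could be zero.

If the group needs the rise, I will match the gel's formulation and feeding regimen, agree on humane endpoints for poor growth, and describe the model as separation plus nutritional stress. If they want well-nourished pups, I will order chow and suggest behavior or stress reactivity as the outcome.

The evidence covers only one strain at day 21, so I will pilot several litters per candidate food against normally reared controls. Then I can request about 16 × (SD/difference)² litters per group, taking the SD from litter means.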